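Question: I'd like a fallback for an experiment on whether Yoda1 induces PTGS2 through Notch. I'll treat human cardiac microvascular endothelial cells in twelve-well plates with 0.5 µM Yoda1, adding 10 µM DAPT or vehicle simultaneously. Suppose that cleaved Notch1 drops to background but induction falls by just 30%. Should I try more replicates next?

Best answer: A stale DAPT stock would be most people's guess, but the lost cleavage would exclude it. You are, however, relying on a single inhibitor, and whatever it does to neighbouring processes will be booked to its target in every replicate. The nuclease inhibitor mirin poses this problem: it protects reversed replication forks, but may also encourage their formation, exaggerating the apparent degradation.

DAPT's neighbouring process is Yoda1-evoked calcium entry, which limited evidence puts about 30% lower at your dose. More replicates could make you confident of a Notch contribution that doesn't exist.

Spend the wells on two other things. Measure the calcium response with fura-2, including its sustained phase, with and without each inhibitor. Then test PTGS2 under 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage with no detectable effect on entry. Claim pathway dependence only if a calcium-sparing block also lowers induction.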